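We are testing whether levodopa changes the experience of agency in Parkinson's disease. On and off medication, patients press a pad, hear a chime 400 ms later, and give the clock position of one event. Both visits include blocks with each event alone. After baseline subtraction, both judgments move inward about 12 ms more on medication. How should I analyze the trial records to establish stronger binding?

A rise of three percentage points in reporting the wrong event would produce that whole difference, since 0.03 × 400 = 12 ms. Medication might alter attention, so the means cannot settle this.

1. Retain all responses, timed from the press. For each patient and visit, let baselines fix normal densities fA and fO, with variances vA and vO and the chime offset by 400 ms. These give the no-change model.
2. Estimate a shared confusion rate p, using (1 − p)fA + p·fO for presses and (1 − p)fO + p·fA for chimes.
3. Fit causal inference using 100,000 simulated press and chime pairs with gap D. Set V = vA + vO + 100 and q = cL/[cL + (1 − c)/250], where c is free and L is the Normal(0, V) density at D. Each signal moves inward by D times its variance over V, either with probability q or weighted by q.
4. Rank the maximized fits by AIC, with margins under 2.5 undecided.

Compare p between visits, and plan to present the drug effect with and without patients favoring confusion. Performance in patients is uncertain, so first check that you can recover simulated models at your trial counts.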